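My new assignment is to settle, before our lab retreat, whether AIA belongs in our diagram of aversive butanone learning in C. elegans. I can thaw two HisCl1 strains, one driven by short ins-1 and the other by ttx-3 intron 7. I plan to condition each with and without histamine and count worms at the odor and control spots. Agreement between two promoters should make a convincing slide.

The standard move is to trust two clean lines that agree, but both of these leave learning intact on histamine, and AIA matters anyway. I'd have two negatives and the wrong diagram. Perhaps they silence too weakly, or perhaps other cells must go quiet too. I can proceed without resolving that.

What I need is gcy-28d::HisCl1, where histamine takes away nearly all the learning. I'll inject at 5 ng/µL, integrate, and note every expressing cell. Then comes the decisive strain: that integrant carrying long ins-1 promoter plasmids for sense and antisense HisCl1, mixed equally, to strip the channel from AIA. I'll aim the same kind of knockdown at coexpressed GFP to look for spread, bearing in mind that ASI may be too faint to read.

Both strains get 90 minutes off food with 1 mM butanone and 10 mM histamine, a wash, and test plates without histamine. I need to see ordinary learning when I omit the drug and ordinary attraction when I omit the training odor.

If sparing AIA lets the worms learn again, AIA goes in the diagram.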